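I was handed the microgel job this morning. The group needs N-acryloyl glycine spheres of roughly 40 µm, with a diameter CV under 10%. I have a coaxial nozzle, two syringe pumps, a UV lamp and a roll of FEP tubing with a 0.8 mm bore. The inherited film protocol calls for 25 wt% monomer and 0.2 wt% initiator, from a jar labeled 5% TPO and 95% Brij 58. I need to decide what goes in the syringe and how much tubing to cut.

That label matters most. Copying the protocol would put 0.19 wt% surfactant in my feed. Lower interfacial tension γ raises the oil's capillary number, μU/γ, and moves the nozzle toward jetting. Even 0.1 wt% powder can wreck the size distribution, however good the films look. I should get my cure from concentration and time.

First, I will leave the monomer at 25 wt%, where gelation takes seconds, since dilute solutions can take minutes. I will hold it near pH 3 for speed and omit calcium to limit satellites.

Second, I will step the powder down by factors of ten in photorheology and keep the lowest level that gels every time. If I cannot book the instrument, I will begin at 0.001 wt% of whole powder. That is too little to weigh directly, so I will disperse 10 mg in 10 g of water and put 50 mg of this stock into a 5 g batch. An oxygen balance makes the dose look hopeless, but concentrated monomer can still cure with long illumination.

Third, I need at least ten film gel times under the lamp, starting around 20 minutes. With 60 µL/h of feed and 3000 µL/h of oil, that takes 1.02 mL. My tubing holds about 0.50 mL per meter, so just over two meters must be lit.

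Fourth, I will trim the flows until the dripping is regular, then recalculate the exposure.

Fifth, I will measure about 100 spheres in oil and run FTIR for conversion. If I see haze or fragments, I will add tubing before powder. Tiny, irregularly sized spheres would call for less powder or flow, while fused ones would mean merging before gelation.

I don't know where between 0.001 and 0.1 wt% the trouble begins, and the surfactant's role is an inference. If our lamp proves weak and forces the loading up, I will measure the sizes again.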